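Dear student,

A crystallographer who fuses a peptide to its binding protein naturally assumes that the peptide occupies the groove. Sometimes the connecting linker lies there instead, backwards, probably because the kinase supplied to phosphorylate the peptide has modified the linker too.

Likewise, a chemist stripping methyl groups from two neighbouring sulfurs on linked aromatic rings expects to keep both sulfurs. Hot thiolate can expel one and close a ring with a deceptively similar NMR pattern. Each preparation does more than was asked. Now consider your project.

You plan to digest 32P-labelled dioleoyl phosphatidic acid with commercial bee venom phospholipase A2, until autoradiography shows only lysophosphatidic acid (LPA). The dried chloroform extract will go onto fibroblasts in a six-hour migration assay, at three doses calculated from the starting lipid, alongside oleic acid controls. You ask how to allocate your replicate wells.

Every well depends on one reagent making only one change, and any additional chemistry will be replicated faithfully. Like the kinase, your enzyme may overreach: it can yield monoglyceride, probably through contaminating phosphatase. That product has lost its label, so one radioactive spot establishes neither yield nor purity. Your doses could be overstated, and monoolein's effects credited to LPA.

Before allocating wells, run a pilot extract beside monoolein in hexane/diethyl ether/acetic acid, 60:40:1, and stain with primuline. Oleic acid controls won't cover this extra lipid. For the cells, isolate LPA by preparative thin-layer chromatography, recheck it by staining, and set all replicate doses from a phosphate assay of that stock.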